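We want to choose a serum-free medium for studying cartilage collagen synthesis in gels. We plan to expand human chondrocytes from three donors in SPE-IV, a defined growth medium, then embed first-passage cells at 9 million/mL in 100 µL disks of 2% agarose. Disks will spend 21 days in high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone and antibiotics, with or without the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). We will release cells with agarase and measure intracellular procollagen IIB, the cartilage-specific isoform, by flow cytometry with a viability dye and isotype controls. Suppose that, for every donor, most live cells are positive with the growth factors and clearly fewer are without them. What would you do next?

Each disk holds about 900,000 cells, so even twenty percent recovery leaves far more than flow cytometry needs. Ten thousand live events give a counting error of about half a percentage point. The viability dye and isotype controls address dead cells and nonspecific binding, and a large difference repeated in all three donors is reasonable evidence for choosing between two media.

Nutrient supply could limit collagen production, since standard DMEM lacks proline. However, 100 µg of collagen contains only about 0.2 µmol of proline and hydroxyproline, while each milliliter of normally supplemented DMEM supplies 2 to 4 µmol of glutamine, from which cells make proline. Outright starvation is therefore unlikely. Ascorbate-2-phosphate and transferrin support hydroxylation, so there is also no obvious reason for unfolded procollagen to accumulate.

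The more substantial limit is what the signal represents. Procollagen normally passes through a cell in roughly an hour, whereas the culture lasts about 500 hours. The intracellular pool thus reflects well under one percent of the culture period, and its size depends on both synthesis rate and residence time. Halving the export rate could brighten cells as much as doubling synthesis. Releasing the cells also leaves the accumulated matrix unmeasured. The result shows that more cells contain the cartilage isoform, but does not establish that they build a collagen matrix around themselves.

Cell identity is a related concern. Expansion induces collagen I, and TGF-β3 can sustain it. Using first-passage cells limits this drift, but a cell making equal amounts of types I and II could still score as positive, so the percentage cannot exclude a fibrocartilage-like product.

The sensible decision is to carry forward the medium with BMP-2 and TGF-β3, which is very likely the better of the two. Before making it the standard, immunostain sections of intact day-21 disks from both conditions for collagen II and collagen I. Extracellular collagen II with little type I would settle the choice, whereas staining confined to cells would indicate a secretion or deposition problem.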